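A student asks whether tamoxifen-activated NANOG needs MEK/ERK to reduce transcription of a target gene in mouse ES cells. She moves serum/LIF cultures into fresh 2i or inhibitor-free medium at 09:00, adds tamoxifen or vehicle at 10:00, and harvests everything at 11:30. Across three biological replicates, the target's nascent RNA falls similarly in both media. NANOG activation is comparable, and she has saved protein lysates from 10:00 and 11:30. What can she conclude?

Start with how the signal arises. In a given medium, uninduced cells produce a background-corrected signal B. If NANOG removes a fraction R, induced cells produce B(1 − R). Dividing cancels the medium's baseline, giving R = 1 − (induced/uninduced).

If repression requires ERK, R should approach zero whenever ERK is off for the whole response. An unchanged R therefore supports independence, provided suppression lasts until harvest.

That condition can fail in 2i. Phosphorylated ERK is undetectable for about 4 hours after feeding, but CHIR99021 brings it back from around 8 hours despite PD0325901. Slow responses such as Nanog autorepression can thus persist in 2i, and must be tested with PD0325901 alone in serum/LIF, where suppression holds.

Here, only 2.5 hours separate the first exposure to 2i from harvest. The whole response falls inside the suppressed interval, so the ordinary reading applies. She should calculate R for each replicate and compare the media. Because the kinetics are not consistent across laboratories, she should confirm inhibition by blotting her saved lysates for phosphorylated and total ERK. With that routine control, she can report that this early repression does not require MEK/ERK.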